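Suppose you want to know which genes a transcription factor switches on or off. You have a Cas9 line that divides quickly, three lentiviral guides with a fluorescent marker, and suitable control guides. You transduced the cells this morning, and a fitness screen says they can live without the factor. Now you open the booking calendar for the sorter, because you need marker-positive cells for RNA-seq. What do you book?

Book day 4, and collect your controls alongside. Had the gene been essential, I would say day 2. You will be tempted to give the knockout a full week, but by then a large response may have come and gone. Even sorted pools contain functional cells that can take over, and null cells may compensate. Passing a fitness screen rules out neither. An empty late result therefore settles nothing until you have looked earlier. The evidence varies between labs, so test your own line on days 2, 3, 4, 5 and 7, and take the earliest reproducible signature.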